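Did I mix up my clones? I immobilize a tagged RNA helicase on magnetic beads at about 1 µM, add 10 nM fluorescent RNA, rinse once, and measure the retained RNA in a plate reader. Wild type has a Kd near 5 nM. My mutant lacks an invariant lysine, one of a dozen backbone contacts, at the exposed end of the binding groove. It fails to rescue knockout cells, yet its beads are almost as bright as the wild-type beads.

The correct clone could easily give that signal. Eleven contacts remain to hold the RNA, and your protein concentration is 200 times the wild-type Kd.

With protein in large excess, the fraction of RNA captured is approximately P/(P + Kd), where P is active protein. At 1 µM, moving Kd from 5 to 50 nM only lowers capture from 99.5% to 95%. Brightness therefore barely tracks affinity. Your rinse will separate the two proteins only if the mutant releases much of its RNA in those few seconds.

Subtract the signal from empty beads and normalize to the protein loaded. Then dilute the RNA well below 5 nM and titrate protein from below to well above the Kd, or measure association and dissociation by biolayer interferometry. Labs have had mixed outcomes with such mutants, so do this before accepting my explanation.

For now, report that binding persists and that affinity is undetermined. The failed rescue is compatible with that, since an exposed lysine may also be needed to contact another protein.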